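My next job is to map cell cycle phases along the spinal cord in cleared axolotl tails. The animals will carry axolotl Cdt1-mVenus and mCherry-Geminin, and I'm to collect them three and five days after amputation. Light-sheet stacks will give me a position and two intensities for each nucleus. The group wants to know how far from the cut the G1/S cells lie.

Ordinarily I'd mark every two-color nucleus as G1/S, but that could put dividing cells on the wrong map. In culture, this reporter is double-positive again from G2/M through mitosis. That is unconfirmed in intact cord, and labs get different results, so I'll start with DAPI on a spare tail.

If early mitoses have only mCherry and double-positives have near-G1 DNA, the ordinary map stands. An ambiguous answer means labeling them "G1/S or G2/M." Two-color early mitoses, or double-positives with twice the DNA of mVenus-only nuclei, mean I need EdU, which should mark cells that have recently replicated.

For that, I'll inject 400 μM intraperitoneally at 20 μl/g, 24 hours before collection, comfortably covering the roughly 9 hours of G2 plus M. Mitoses should come out labeled, and if they don't, I'll try a longer pulse first.

Mitoses will get their own layer, and labeled double-positives will go on another as probable G2/M. I'll measure distances from the cut for G1/S using the unlabeled double-positives.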